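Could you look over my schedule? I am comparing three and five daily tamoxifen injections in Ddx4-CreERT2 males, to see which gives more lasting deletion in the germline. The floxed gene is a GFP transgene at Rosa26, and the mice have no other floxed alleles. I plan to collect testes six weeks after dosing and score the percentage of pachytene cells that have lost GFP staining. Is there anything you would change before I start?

Keep your six-week collection. I would move it to the first few days if you were removing something spermatocytes depend on. In that situation, deleted cells can die without replacement, and a late sample mostly shows escapers. You are only removing GFP, which meiosis does not need, so negative cells will persist and their share is a fair measure of deletion.

Assign age-matched males randomly to the two regimens and align their final injection dates. Include vehicle-treated Cre carriers to measure leakiness, and tamoxifen-treated males without Cre to confirm that pachytene cells otherwise stain uniformly.

At six weeks, fix all testes alike and co-stain sections for GFP and SYCP3. Set your threshold using tissue without the transgene. With the slides coded, score pachytene cells across many tubules in well-separated sections, because neighboring cells are often clonally related. Divide negative cells by total cells for each mouse, and compare regimens using mice as replicates.

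By then, the pachytene cells will descend from cells that were undifferentiated spermatogonia during dosing, which suits your question about lasting deletion.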